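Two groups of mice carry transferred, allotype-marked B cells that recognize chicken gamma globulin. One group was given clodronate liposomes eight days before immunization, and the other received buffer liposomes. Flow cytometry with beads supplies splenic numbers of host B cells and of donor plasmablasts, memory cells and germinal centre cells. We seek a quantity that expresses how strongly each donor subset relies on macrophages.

Each count arises as a fraction p of a spleen's T B cells, so n = pT. Let clodronate multiply T by g and p by s. The count then changes by gs. Because g can remain far below one despite the wait, every subset can appear impaired even when s = 1. Comparing n/T, calculated per spleen, isolates s. Report g separately as general loss. Findings differ among laboratories, so measure g yourself and confirm that unimmunized donor frequencies match across treatments. If their absolute numbers match instead, compare n.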